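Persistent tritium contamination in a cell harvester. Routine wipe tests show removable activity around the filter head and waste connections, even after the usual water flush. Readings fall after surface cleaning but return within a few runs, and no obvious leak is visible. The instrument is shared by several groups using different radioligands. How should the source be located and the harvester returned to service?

The likeliest source is radioligand adsorbed inside the tubing and head seals, escaping through slight seepage or spray. Water removes hydrophobic ligands poorly. Take the harvester out of use, tell radiation safety, and check the log for the ligands and isotopes used.

To locate it, clean the exterior, wrap each joint in dry filter paper, and run several blank cycles. Count the papers, blank filters and effluent by liquid scintillation, dark-adapting the vials to avoid chemiluminescence. A hot wrap identifies a leak, while hot filters suggest residue in the probes, inlet lines or head. Also wipe the trap, vacuum line and pump exhaust. If contamination appears only after real assays, suspect drips during filter handling.

Wearing double gloves, a coat and eye protection, flush with warm 2 to 5% decontamination detergent, soak for 30 minutes, and rinse thoroughly. Follow with 50% ethanol only if the manufacturer permits, since acrylic crazes. Avoid bleach, especially if anyone uses radioiodine. Replace suspect O-rings and waste tubing, and treat all washings and parts as radioactive waste.

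Return it to service with radiation safety's agreement once wipes meet the local limit and blanks stay near background, including after standing overnight. Otherwise, have the head serviced or replaced. Logged flushes and wipes after each user will make any recurrence traceable.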